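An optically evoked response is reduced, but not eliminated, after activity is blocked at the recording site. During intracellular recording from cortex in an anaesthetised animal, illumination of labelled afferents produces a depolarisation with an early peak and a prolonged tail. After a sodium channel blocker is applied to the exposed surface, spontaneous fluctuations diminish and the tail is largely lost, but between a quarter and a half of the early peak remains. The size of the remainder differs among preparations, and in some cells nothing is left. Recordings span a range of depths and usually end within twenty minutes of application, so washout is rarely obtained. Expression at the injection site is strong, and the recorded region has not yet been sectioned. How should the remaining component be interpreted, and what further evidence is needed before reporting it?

The remainder is probably monosynaptic. In vivo, strong light can evoke release in TTX without 4-AP, presumably by depolarising terminals directly, while indirect input disappears. Cells with nothing left have no detectable direct input.

First exclude incomplete block, because surface drug reaches deep tissue slowly and unevenly. Plot the remainder against depth and time, then repeat with about 1 mM topical TTX, confirming that current-evoked spikes and electrically evoked synaptic responses disappear. If they persist, try 30 to 45 minutes of exposure or local delivery.

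If the remainder survives, apply glutamate receptor antagonists. Loss indicates synaptic release. Persistence with submillisecond onset suggests opsin in the recorded cell. Either way, section the region and look for labelled somata, which could mimic long-range input. A light artefact would also appear just outside the cell.

To claim direct input, show a response with synaptic delay under verified block. Consider 4-AP only if a known direct pathway fails despite good illumination and expression. Time-matched vehicle controls can substitute for washout. Until then, report it as a residual response, putatively direct.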